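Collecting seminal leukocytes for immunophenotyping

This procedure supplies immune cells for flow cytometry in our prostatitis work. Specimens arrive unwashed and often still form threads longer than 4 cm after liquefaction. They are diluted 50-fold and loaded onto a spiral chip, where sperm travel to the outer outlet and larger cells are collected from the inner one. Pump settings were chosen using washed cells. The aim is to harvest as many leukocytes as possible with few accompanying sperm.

Save the outer output and recirculate it, because after one pass it may hold most of your leukocytes. Viscous semen can displace particles of their size outward despite dilution, while the sperm stream looks normal.

1. Add fluorescent 10-µm beads to a pilot portion, since watching sperm cannot reveal the displacement.
2. Choose a starting volume more than sixteen times the dead volume, because four passes halve it four times.
3. Make four passes at the established settings, always reloading the outer output. Expect sparse inner harvests from the first one or two, which mostly condition the fluid, seemingly by removing or fragmenting gel.
4. Keep each inner output separately. Later ones should be richer in leukocytes, while early ones may contain gel.
5. Count beads and sperm at both outlets each round, because the split changes. If imaging never shows beads regaining the inner wall, prewash or dilute more.
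6. Check leukocyte numbers and viability before pooling. This procedure extrapolates from limited bead evidence on sperm cleanup, so compare subset proportions with an unsorted portion.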